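A neuroanatomist who sees one brightly labelled nerve tract naturally assumes that any other would show too. But an inherited fluorescent marker can display the main route and wholly miss a second, which strong viral labelling uncovers. Thin, dispersed fibres probably fall beneath its reach. Detecting the conspicuous case tells you little about how faint a case you could detect.

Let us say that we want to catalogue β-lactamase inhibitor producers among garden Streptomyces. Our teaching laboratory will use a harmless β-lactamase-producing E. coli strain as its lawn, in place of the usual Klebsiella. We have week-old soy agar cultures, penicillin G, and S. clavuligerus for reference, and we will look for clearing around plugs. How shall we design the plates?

You might adjust things until the reference gives a good zone, and stop. But that reference pours out clavulanic acid, so it is our bright tract. The garden strains that make only a little inhibitor are our dispersed fibres, and the catalogue could silently omit them.

Brighter labelling has no direct equivalent here, so we need a fact about the assay. On Klebsiella, the standard 6 µg/mL penicillin reveals strong producers but can miss weaker ones that appear at 60. Probably the enzyme left uninhibited is enough to protect the lawn until the antibiotic load rises.

Our E. coli may differ in enzyme level and permeability, so those numbers are only a starting point. First titrate penicillin against the lawn alone, including 0, 6 and 60 µg/mL and going higher if growth allows. Find the highest concentration that gives even growth, with no clearing around sterile plugs. Then test every isolate at that dose, at a tenth of it, and without penicillin. Keep any whose zone depends on penicillin, and enter "not detected" only when all three plates are blank.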